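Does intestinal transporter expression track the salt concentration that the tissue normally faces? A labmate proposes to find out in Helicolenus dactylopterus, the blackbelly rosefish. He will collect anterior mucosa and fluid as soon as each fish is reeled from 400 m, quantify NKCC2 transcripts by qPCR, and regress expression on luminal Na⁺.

A quick regression could mistake minutes of salt exposure for the tissue's usual environment. Anterior Na⁺ at landing exceeds triple the recovered level, with osmolality roughly 50% higher and Mg²⁺ lower. Seawater entering on the way up is a probable cause rather than a settled one.

He should let fish recover at 6°C, confirm through staggered sampling that ions have steadied, and take mucosa and fluid from the same individuals. Until he has checked capture effects by comparing towed and resting fish, he should fit the regression to recovered animals only.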